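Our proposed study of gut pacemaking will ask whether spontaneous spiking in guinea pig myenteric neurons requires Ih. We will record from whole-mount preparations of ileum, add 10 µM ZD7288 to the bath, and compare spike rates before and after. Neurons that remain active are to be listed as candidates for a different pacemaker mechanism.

Classify firing only after confirming that Ih is almost fully blocked, since leftover current could keep a neuron active. In adult mouse superficial dorsal horn, using 500 µm slices at 22 °C, reaching that point with this dose can take well over an hour. The 90-minute exposure effective there is just a starting estimate for ileum. We will monitor Ih with hyperpolarizing voltage steps every five minutes in drug and vehicle, then compare spike rates at a time when the current has nearly vanished in drug while remaining stable in vehicle.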